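I would have taken equal responses to mean equal learning, and misjudged the bees. Trained on a scent mixture, they can reach for sugar just as often at each ingredient, probably because a strong whiff sets off the reflex however weak the memory. The differences come out when the scents are made fainter.

My other reading was on lipid rafts. Cold detergent leaves both firmly and feebly associated proteins in these membrane patches, while at body temperature it dissolves both. Only in between, near 20°C, does the feeble association fail while the firm one holds.

Either way, two things can be told apart only where the response is free to vary.

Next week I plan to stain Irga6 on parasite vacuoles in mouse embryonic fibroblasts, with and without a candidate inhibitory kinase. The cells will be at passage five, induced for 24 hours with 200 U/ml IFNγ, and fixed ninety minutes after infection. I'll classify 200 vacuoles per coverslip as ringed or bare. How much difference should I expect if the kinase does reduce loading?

This samples only the top of a response curve, where unequal activities tend to converge. My cytokine dose matches the strong scent or the cold extraction, and "ringed" is as coarse a verdict as the bee's reflex. I may see almost no difference, probably because Irga6 will be in excess, and wrongly clear the kinase.

So I can't accept a negative from high induction and counts alone. The rafts also warn me against the opposite extreme, since without IFNγ both groups should be bare. I'll titrate from 0.1 U/ml upwards and use the lowest dose with dependable loading, provisionally 0.3, beside 200. I'll include inactive kinase, pick vacuoles by phase contrast, and measure each ring's intensity above background at constant, unsaturated exposure. If inhibition was being masked, active kinase should give dimmer rings at the low dose.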